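Actin staining is supposed to show whether a fly's bundled sperm are being separated properly. I've been reading that the actin cones responsible can move along normally yet fail to enclose each sperm in membrane, a defect that electron microscopy reveals. Seeing the machinery in place evidently doesn't establish that it has delivered.

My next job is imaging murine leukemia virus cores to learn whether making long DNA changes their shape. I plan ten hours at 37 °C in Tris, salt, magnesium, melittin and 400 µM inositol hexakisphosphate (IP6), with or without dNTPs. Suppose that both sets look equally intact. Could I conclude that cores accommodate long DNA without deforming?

I'd be inferring a finished process from healthy-looking apparatus, and appearance can survive the failure of a demanding step. My cores are the cones, and long DNA is the wrapping I haven't checked. I could end up crediting them with holding DNA they never made.

So I couldn't conclude that. In this system, efficient synthesis also takes millimolar ribonucleotides, though no one knows why. Extra IP6, like GTP or UTP, gives stable cores without full activity. I'll add 6.7 mM neutralized ATP or CTP to both sets, lower IP6 to 40 µM, and confirm long products by PCR in an aliquot before interpreting any images.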